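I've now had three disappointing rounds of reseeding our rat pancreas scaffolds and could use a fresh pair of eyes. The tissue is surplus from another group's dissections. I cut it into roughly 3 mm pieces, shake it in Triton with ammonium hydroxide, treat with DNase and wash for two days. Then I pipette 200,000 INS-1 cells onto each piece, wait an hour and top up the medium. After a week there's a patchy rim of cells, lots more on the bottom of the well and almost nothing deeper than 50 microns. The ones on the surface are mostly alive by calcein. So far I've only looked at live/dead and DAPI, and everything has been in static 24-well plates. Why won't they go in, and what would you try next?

Most likely the cells have no way in. Decellularized pancreas collapses into a fine mesh, and INS-1 cells are poorly invasive, preferring to cluster where they land. An hour is also short for attachment, so topping up probably washes many off. Static culture may limit survival deeper down, while residual detergent is less likely given the healthy rim.

Next time, cut pieces 0.5 to 1 mm thick, soak overnight in complete medium, blot briefly and place in low-attachment wells. Seed your 200,000 cells in two 5 to 10 microliter doses, one per side, 30 minutes apart. Keep them well humidified for three hours before gently topping up, and start slow rocking the next day. In parallel, inject some 3 mm pieces at several sites with a 29G needle.

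Section both groups on days 1 and 7. An empty center on day 1 means failed delivery, whereas central cells that later die suggest poor oxygen supply. Check an unseeded piece by H&E for open spaces, and if scaffold-conditioned medium harms an INS-1 monolayer, wash longer.

If they still stay outside, ask for an intact pancreas to decellularize by perfusion and seed through the duct or vessels. If architecture isn't essential, mixing cells into a pancreatic matrix hydrogel is easier.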